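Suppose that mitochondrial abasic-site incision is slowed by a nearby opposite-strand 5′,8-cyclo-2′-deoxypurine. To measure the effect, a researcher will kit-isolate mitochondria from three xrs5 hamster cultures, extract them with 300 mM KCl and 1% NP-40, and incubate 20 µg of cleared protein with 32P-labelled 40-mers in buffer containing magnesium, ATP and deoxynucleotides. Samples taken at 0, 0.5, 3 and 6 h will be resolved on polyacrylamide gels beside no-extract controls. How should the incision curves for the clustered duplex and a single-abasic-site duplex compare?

I first wonder whose enzyme is cutting. Kit-isolated mitochondria can carry nuclear APE1, and the salt and detergent would release it. However, APE1 is also the main mitochondrial abasic endonuclease, and both duplexes meet the same extract. To erase the difference, a contaminant would have to dominate incision while ignoring the cyclopurine, which seems unlikely for essentially the same enzyme. A nuclear marker blot would support the mitochondrial attribution, but I don't expect carryover to reverse the comparison.

Then I consider timing. Incision can be fast, and ATP and deoxynucleotides permit extension and resealing, so late samples reflect more than cutting. The half-hour sample should be the most informative, with extended fragments counted as incised. If both substrates were already fully cut by then, I would use less extract or earlier samples before concluding anything. The no-extract lanes account for spontaneous breakage.

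I expect the clustered duplex to give the slower-rising curve, retaining more intact 40-mer and yielding less cleaved product than the single-site duplex. The gap should be clearest at 0.5 hours and may narrow by 3 to 6 hours as the single-site reaction plateaus or its product is resealed.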